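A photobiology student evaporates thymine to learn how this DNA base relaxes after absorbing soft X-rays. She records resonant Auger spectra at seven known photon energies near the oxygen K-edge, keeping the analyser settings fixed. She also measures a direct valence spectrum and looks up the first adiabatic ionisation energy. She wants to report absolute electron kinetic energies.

**1. What could a quick alignment to the tabulated energy get wrong?**

It could make every kinetic energy too high, by one to a few tenths of an eV, judging from typical vibrational spacings. Nuclei move while the core hole exists, redistributing intensity among the ion's vibrational levels. The origin keeps its binding energy, but the first visible peak may now be an excited level. Matching leading edges or fitting the direct spectrum's spacings is unreliable too, since both the edge and the progressions can change.

**2. How should she set the scale?**

She first calibrates the direct spectrum, where an identifiable adiabatic origin is suitable. The decisive step is then to find the band with the most stable envelope. At all seven energies, she superimposes each isolated participator (one-hole) band on its direct version at matched resolution, letting height and offset vary. She selects the least changed band with a recognisable peak, however sharp the others look off resonance. It must also stay measurable, because orbitals with little density on the excited oxygen give weak participator bands.

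She reads that same peak's binding energy, BE_ref, from the direct spectrum. An adiabatic value will do only if it coincides with the peak. In each resonant spectrum she measures the peak position, KE_ref, calculates Δ = (hν − BE_ref) − KE_ref and adds Δ to the entire axis.

**3. How can she tell whether to trust it?**

The approach rests on qualitative evidence from one molecule, so she must check it for thymine and again at any other edge. She plots Δ against photon energy, where variation following the absorption profile suggests a moving reference. Distorted bands should show nothing below their adiabatic binding energies except broadening and hot bands. Her uncertainty includes the precision of BE_ref and remaining shape changes. Should every band prove unstable, she needs a calibrant gas or off-resonance spectra taken with identical analyser settings.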